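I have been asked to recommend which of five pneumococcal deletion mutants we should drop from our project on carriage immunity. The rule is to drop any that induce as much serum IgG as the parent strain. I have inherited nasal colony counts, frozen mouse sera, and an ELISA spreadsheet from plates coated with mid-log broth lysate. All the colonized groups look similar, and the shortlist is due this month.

Dropping a mutant means trusting a null result, so I need to know whether these plates could have shown a difference. The mice responded to bacteria growing as aggregates and biofilms. Broth cells have a different protein profile, and carriage antibodies tend to bind their lysate more weakly. A real defect could be hidden, so I will retest on both coatings before cutting anything.

1. I will check the parent strain by staining washed, dried 24-hour cultures with 0.1% crystal violet, rinsing, dissolving in acidified ethanol, and reading at 595 nm. If it forms biofilms poorly, I will include a strong wild-type former. Every group gets the same wild-type coatings.
2. I will dilute a culture 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a 100 mm polystyrene dish, and leave it undisturbed for 24 hours at 37°C in 5% CO₂.
3. After discarding the medium and washing gently twice with PBS, I will collect the adherent layer in 1 mL PBS and pellet it. I will also harvest broth cells at an optical density of 0.3–0.5.
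4. I will lyse both at 37°C until clear, in Tris-buffered saline with 1% Triton X-100 plus deoxycholate and SDS.
5. I will measure protein by BCA, check loading on a stained gel, and coat at 2 µg/mL in PBS overnight at 4°C, keeping detergent low and equal.
6. I will titrate every serum around 1:1,000 on both coatings to avoid saturation. Naive sera should stay low, and an unencapsulated derivative will show how much capsule contributes.
7. I will report both background-corrected signals and their biofilm-to-broth ratio, flagging ratios whose denominator is near zero.

The nasal counts will tell me whether lower IgG might simply reflect lighter carriage. Support for this approach comes from few strains, and even a biofilm-deficient mutant can induce normal reactivity. I will recommend dropping only those that match the parent on both coatings.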